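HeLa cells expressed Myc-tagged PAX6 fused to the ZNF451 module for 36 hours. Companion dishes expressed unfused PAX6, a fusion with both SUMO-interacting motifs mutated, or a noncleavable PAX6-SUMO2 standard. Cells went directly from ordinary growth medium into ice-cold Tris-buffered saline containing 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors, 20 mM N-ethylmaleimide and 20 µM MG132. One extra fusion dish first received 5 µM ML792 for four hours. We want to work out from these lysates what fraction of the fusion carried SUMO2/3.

The modification in a lysate reflects the balance of SUMO attachment and removal up to harvest. In living cells, hours of MG132 can shift that balance against a ZNF451 fusion, probably because other proteins accumulate as conjugates and use up free SUMO2/3. That is why the drug is normally kept out of the medium. Findings on this are limited and mixed, so anyone treating cultures should check against vehicle.

Here, MG132 first met the cells at lysis. N-ethylmaleimide inactivates the SUMO E1, E2 and proteases, while EDTA removes the magnesium needed for SUMO activation. With conjugation stopped, the supply of free SUMO no longer matters. Use these lysates as they are and do the ordinary calculation.

1. Immunoprecipitate each sample through Myc, because modification can be hard to see in whole lysate.
2. Blot for Myc and SUMO2/3 with the standard on the same membrane. Keep exposures unsaturated, subtract background, and include both shifted and unshifted forms.
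3. Write the Myc signal as M = αT, where T is the amount of protein recovered and α is the antibody's response.
4. Write the SUMO signal as S = βTpn, where β is that antibody's response, p is the modified fraction and n is the mean number of SUMOs per modified molecule.
5. Divide to cancel recovery, which gives R = S/M = (β/α)pn.
6. The standard has one built-in SUMO per molecule, so its R is about β/α. It follows that R/R(standard) ≈ pn.
7. Confirm that ML792 removes the conjugates, and compare the fusion with unfused PAX6 and the double mutant. That mutant is the proper inactive reference, since changing only one motif can leave cellular activity.

Report the normalized ratio as the approximate modified fraction, noting that it runs high when n exceeds one. The MG132 in the buffer calls for no correction.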